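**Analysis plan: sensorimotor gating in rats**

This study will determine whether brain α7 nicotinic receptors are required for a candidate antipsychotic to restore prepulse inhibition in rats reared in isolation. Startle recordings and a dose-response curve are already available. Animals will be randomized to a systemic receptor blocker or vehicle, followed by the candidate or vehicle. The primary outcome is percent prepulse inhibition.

Interpretation will depend first on measured brain occupancy. Systemic methyllycaconitine (MLA) will not be the default, because 10 mg/kg may engage only about one sixth of mouse brain α7 receptors, biasing conclusions toward α7 independence. We will use NS-6740, which can engage almost all of them. As supporting data are few and inconsistent between laboratories, we will verify this locally.

About four satellite rats per dose will follow the behavioral route and schedule. Forebrain homogenates will be filtered after five minutes at 4°C with 0.5–1 nM tritiated A-585539, with excess MLA defining nonspecific binding. Percent occupancy will equal 100 × (1 − treated/vehicle specific binding) and must be stable across incubation times.

The primary contrast will compare a low effective candidate dose's benefit with and without nearly saturating blockade. The blocker must inhibit the candidate's α7 currents, be screened against its other targets, block a reference agonist, and alone leave startle and gating unchanged.

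Attenuation will support α7 involvement. Persistence will weigh against α7 channel activation only if blockade is verified, and will otherwise be reported as inconclusive.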